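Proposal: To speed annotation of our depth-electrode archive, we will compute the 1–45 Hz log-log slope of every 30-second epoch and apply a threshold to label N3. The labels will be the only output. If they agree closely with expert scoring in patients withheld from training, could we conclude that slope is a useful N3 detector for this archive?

Review: A simple form is being imposed on a richer curve, so its free parameter may reflect things other than its name suggests. Geneticists who allow one population expansion where there were two likewise get a date that tracks whichever signal dominates. Here the omitted feature is the spectral knee, which falls in N3 and steepens the line, while the knee-model exponent stays almost unchanged across sleep stages. A physiological comparison would therefore need knee frequency as its outcome.

That mixing misleads only when slope is interpreted as the underlying exponent. This project delivers labels, judged against independent scoring, and a correct label is equally correct if a knee shift produced it. Close agreement in withheld patients would support the conclusion. I recommend proceeding with the slope threshold as written.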